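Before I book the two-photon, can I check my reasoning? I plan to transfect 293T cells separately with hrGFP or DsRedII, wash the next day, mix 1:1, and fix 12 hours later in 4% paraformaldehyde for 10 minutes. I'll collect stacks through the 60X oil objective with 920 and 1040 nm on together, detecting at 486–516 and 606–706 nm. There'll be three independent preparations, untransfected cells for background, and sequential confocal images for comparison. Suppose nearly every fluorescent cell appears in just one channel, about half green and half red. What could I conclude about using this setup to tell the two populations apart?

Let's start with what each laser excites. We should expect some DsRedII excitation at 920 nm, and perhaps a little hrGFP excitation at 1040 nm. That would matter if we wanted independent control of the signals, but we have both beams on and are sorting by emission. DsRedII emits mainly orange-red whichever beam excites it, and our windows are 90 nm apart.

Next we ask what our comparisons miss. Untransfected cells measure autofluorescence, but cannot reveal hrGFP's red tail or green emission from immature DsRedII. Sequential confocal also uses different excitation and detection, so its leakage needn't match ours. To confuse identities, though, leakage would have to approach the proper signal, and we would then see many cells in both channels. Our supposed result shows that it is small. Because we transfected separately, the roughly equal split also fits the mixture we made, although it depends on transfection efficiency.

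So we can conclude that simultaneous 920 and 1040 nm excitation with these filters distinguishes the two fluorescent populations in this fixed preparation, with matching confocal identities providing confirmation. We haven't shown that each laser excites only one protein, but we don't need that. Go ahead and book it.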